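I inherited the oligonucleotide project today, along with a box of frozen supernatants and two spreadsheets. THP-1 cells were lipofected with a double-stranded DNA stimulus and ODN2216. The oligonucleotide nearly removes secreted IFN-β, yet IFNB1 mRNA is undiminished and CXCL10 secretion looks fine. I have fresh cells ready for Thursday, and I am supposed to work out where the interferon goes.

My first thought is that cells secreting CXCL10 must be making protein normally. But that only tells me about one message, and CXCL10 can escape a general shutdown. The interferon may never be made.

I need viability readings, untreated cells, and a stimulated control with an equal mass of oligonucleotide whose terminal guanines are swapped for thymines.

Most of all, I need the ultracentrifuge. At about eight hours I will add 100 µg/ml cycloheximide, spin cytosolic lysates through 10–50% sucrose, and look for polysome loss at 254 nm. Four fractions will each get equal foreign RNA before extraction and RT-qPCR. For each message, I will express 2^(Ct_spike − Ct_target) as a share of its sum across fractions. IFNB1 going lighter and CXCL10 going heavier would indicate escape.

If the centrifuge is booked, I can pulse with 1 µg/ml puromycin for ten minutes at six hours and compare the puromycin blot with total protein. That answers only the global question. Even if I find shutdown, I will not know whether it causes or follows cell death.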